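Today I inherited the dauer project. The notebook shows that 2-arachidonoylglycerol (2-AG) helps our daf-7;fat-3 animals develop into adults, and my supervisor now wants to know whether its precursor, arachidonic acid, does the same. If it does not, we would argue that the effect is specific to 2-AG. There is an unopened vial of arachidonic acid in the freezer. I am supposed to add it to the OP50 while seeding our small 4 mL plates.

That vial could hand us a misleading case for specificity. Fed this way, free arachidonic acid can fail even though methyl arachidonate lowers dauer formation. A gap between 2-AG and the acid might therefore reflect only how well each gets into the worm. My real precursor test has to use the methyl ester.

I will dissolve it at 31.9 mg/mL in ethanol, which is 100 mM, and add 2 µL to each plate's bacteria right before seeding. Over 4 mL of agar, that makes 50 µM. Alongside it I will run solvent alone, 50 µM 2-AG, and 50 µM free acid, since support for the ester advantage is narrow and I can check it cheaply. With cholesterol fixed at 13 µM, I will add 80–100 L1s per plate and count dauers after 72 hours at 20°C.

Should the ester fail, I will look for 2-AG and anandamide in washed animals by LC-MS/MS before believing it. Should it work, it may be acting through those products. Noladin ether, which cannot be hydrolyzed to arachidonate, would help me address specificity.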